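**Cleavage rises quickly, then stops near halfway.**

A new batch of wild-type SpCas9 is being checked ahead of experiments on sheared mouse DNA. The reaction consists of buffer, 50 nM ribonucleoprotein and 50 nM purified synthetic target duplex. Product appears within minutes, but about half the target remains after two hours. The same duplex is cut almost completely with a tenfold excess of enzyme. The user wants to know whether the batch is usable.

A low plateau can reflect inhibition when sheared genomic DNA is in the tube, where it can suppress yield far more than an equal mass of plasmid. This reaction contains only target DNA, so no competitor titration is needed to explain it. Read the endpoint as an ordinary measure of active enzyme. Active fraction equals fraction cleaved multiplied by target concentration, divided by nominal enzyme concentration. Here that is about half, which is unremarkable for Cas9. Use the batch, and calculate future doses from its active concentration.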